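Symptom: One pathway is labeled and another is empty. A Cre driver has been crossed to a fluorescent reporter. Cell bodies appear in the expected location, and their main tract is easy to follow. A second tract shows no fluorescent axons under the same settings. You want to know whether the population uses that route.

Most people first increase the exposure and section more animals, treating the bright tract as a positive control. However, dense bundles can be visible at labeling levels too low to reveal isolated axons, and every animal has the same limitation. Bilateral expression also makes crossed branches indistinguishable from local ones.

Change the labeling instead. Deliver a strong Cre-dependent virus of a different color to one hemisphere. With a red reporter, try 200 nL of AAV2-CAG-Flex-ArchT-GFP and three to four weeks of expression. Cover several source areas and include large injections, because small ones can give false negatives. Confirm that infected somata are reporter-positive and restricted to the intended site.

Examine consecutive sections through the destination as well as the tract. You may find arbors without ever locating their parent fibers. If both remain empty, report the sites and injection sizes, and consider single-axon tracing before claiming absence.

This failure is documented in just one line, and some reporter negatives are correct. Comparing the two channels will help you judge yours.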